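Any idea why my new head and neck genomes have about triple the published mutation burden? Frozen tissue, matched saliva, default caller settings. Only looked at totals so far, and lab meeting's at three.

My best bet is that you're counting unfiltered calls. Many callers write rejected candidates to the VCF, and Mutect2 needs a separate FilterMutectCalls step. Count PASS SNVs only with bcftools view -H -f PASS -v snps yourfile.vcf.gz | wc -l. If the FILTER column is all dots, run the filtering first.

Next, check that the comparison is fair. Published figures often count only nonsynonymous exonic mutations, so compare medians per callable megabase against a whole genome cohort with similar HPV and smoking status.

If the excess survives, plot allele fractions and the substitution spectrum for a few samples. Extra calls near 50% that are common in gnomAD suggest germline leakage, since bacterial DNA can leave saliva short of human coverage. Require at least 10 to 15 reads in the normal and filter common variants. Low fraction C>A calls with read orientation bias suggest oxidative damage, which needs an orientation filter. Common SNPs at low fractions suggest contamination, so estimate that and refilter.

A few high samples with convincing APOBEC, tobacco or UV patterns may well be real. If it's still unclear, run a second caller later and inspect thirty calls in IGV.

Before three, do the PASS recount and check saliva depth, then show the totals as provisional, before and after filtering.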